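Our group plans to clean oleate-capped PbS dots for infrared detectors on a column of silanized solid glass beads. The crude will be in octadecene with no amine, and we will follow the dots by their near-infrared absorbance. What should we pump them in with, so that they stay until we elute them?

Try methanol, on a small column first. It leaves octadecene as a separate phase and gives capture of CdSe/ZnS from one oleylamine-containing crude, but your particles and amine-free mixture need checking. Simply precipitating with ethanol is no assurance, since CdSe/ZnS clumps made that way don't visibly stick to flat slides, and column retention is unknown. Compare dilution-corrected first-exciton absorbance times volume in feed, waste and product. If your dots are held, load and wash with methanol, wash with ethanol, and elute with hexane. Otherwise, try another solvent or coating, or centrifuge.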